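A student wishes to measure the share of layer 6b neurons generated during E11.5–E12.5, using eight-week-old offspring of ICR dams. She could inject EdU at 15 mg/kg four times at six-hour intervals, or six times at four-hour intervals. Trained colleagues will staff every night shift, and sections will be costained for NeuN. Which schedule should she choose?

Missed overnight doses would ordinarily be a concern, but the night shifts are covered.

The real trade is between completeness of treatment and survival to a distant endpoint. Closer doses leave fewer cells unmarked, but that gain is worthless if the treated young never grow up.

At this stage, the six-dose option ends in stillbirth or abandonment for nearly every pup, so she would have almost no adults to count. Its cause is unknown, and the moderate success of the same schedule during E10.5–E11.5 does not carry over.

She should secure survival with four injections, given at noon on E11.5 and then at 18:00, midnight and 06:00, and confirm it in pilot litters. At birth she can expect about five times the labeled subplate density produced by one injection. In adults, she should divide EdU and NeuN double-positive cells by all NeuN-positive cells in the layer, at several rostrocaudal levels, and report that fraction without claiming saturation.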